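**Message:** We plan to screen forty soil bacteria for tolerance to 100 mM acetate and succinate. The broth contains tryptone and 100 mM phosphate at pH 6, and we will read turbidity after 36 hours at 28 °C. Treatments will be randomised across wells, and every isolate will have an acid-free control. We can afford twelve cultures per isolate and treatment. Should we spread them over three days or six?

**Reply:** Plate-position effects are what most people would ask about, but randomisation stops them from systematically favouring a treatment.

Before choosing days, notice that all your replicates share one heavy dose of a supporting chemical. Such an ingredient can shift the response to a challenge, and repetition only makes the shifted answer more precise. The protein PAI-1, for example, appears to resist copper when tested in its concentrated storage salt, possibly because the salt stabilises it.

Your challenge is the acid and your background is phosphate. I suspect an error in the opposite direction, with tolerant isolates discarded as sensitive. That direction comes from thin evidence in a gut anaerobe, where ionic strength is a possible cause, so your isolates need their own check.

A buffer can leave acid-free controls healthy while greatly strengthening an acid's inhibition, or turning stimulation into inhibition. I would therefore spend the twelve cultures on four phosphate levels, 0, 10, 50 and 100 mM, repeated on three days with independent starters. Do this for both acids and the control, setting every medium to pH 6. Divide each blank-corrected reading by the control at the same buffer level, and fit acid, buffer and their interaction. Measure final pH too, since drift can mimic an interaction. Rank the isolates in the weakest buffer that holds pH within about 0.3 units, and report levels separately wherever they disagree.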